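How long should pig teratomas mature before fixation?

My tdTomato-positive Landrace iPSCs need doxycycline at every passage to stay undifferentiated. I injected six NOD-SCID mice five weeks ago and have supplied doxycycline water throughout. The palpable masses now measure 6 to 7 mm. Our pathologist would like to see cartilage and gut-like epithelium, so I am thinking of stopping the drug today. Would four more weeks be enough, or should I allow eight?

Your cells need doxycycline at every passage, and those masses have never been without it. They may be just as dependent as the cultures. After withdrawal, a graft can lose half its diameter in a week, which is nearly nine tenths of its volume. Waiting four or eight weeks therefore risks a false negative.

Continue at 2 mg/mL until each mass is close to 10 mm, provided your humane endpoints allow it. That may be around week seven, but go by size. Then change to plain water, use calipers daily and excise after seven days. Bring the harvest forward if a mass drops to 5 mm or half its diameter at withdrawal.

Your pathologist may not find every layer by morphology. Add βIII-tubulin, smooth muscle actin and SOX17 staining, which can reveal all three this early, and count only signal that overlaps tdTomato.

The evidence for this timing is narrow, and the best withdrawal length is unknown. If mature structures are essential, try longer intervals in additional mice and choose the day from their shrinkage curves.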